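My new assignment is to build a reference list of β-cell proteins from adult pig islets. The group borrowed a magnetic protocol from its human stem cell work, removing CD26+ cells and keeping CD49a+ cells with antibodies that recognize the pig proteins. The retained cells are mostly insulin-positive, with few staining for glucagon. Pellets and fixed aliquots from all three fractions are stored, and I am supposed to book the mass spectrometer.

I should co-stain the retained cells for insulin and somatostatin before calling this a β-cell proteome. With human stem-cell-derived islets, this sort can collect δ cells too, and an insulin and glucagon stain shows them only as blanks. Their proteins would go straight onto my list. The human evidence is mixed, and primary pig cells may behave differently, so only my own count will settle it.

I will spread the cells thinly to avoid false double-positives, add DAPI, and score several hundred per isolation for either hormone, both or neither. Insulin-only cells over total nuclei gives estimated β purity, while somatostatin-only cells over total nuclei gives δ contamination. For a proportion p from n nuclei, my 95% uncertainty is about 1.96 × √(p(1−p)/n).

Measuring INS, GCG and SST transcripts in part of each pellet will show whether SST concentrates with CD49a or leaves in the flow-through. If δ cells are plentiful, the reference must say that it includes them. Before calling any important protein β-derived, I will stain it alongside each hormone and look for negligible δ signal.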